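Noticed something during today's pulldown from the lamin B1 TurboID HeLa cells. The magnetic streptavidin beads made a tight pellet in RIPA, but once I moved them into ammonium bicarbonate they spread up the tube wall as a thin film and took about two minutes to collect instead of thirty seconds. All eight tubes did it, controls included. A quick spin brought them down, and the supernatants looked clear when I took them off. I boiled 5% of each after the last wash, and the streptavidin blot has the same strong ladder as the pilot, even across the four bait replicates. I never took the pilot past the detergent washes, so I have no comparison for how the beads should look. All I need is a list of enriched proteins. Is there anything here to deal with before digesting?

No, go ahead and digest. Magnetic streptavidin beads commonly spread into a film and collect slowly once the detergent is gone, because it was keeping them from clinging to the plastic. All eight tubes behaved alike, the supernatants were clear, and your blot after the last wash shows that the material is still there and even across replicates.

Keep using the quick spin, give the tubes a full two or three minutes on the magnet, and pipette from the opposite wall. Don't add detergent to tighten the pellet, since it interferes with the mass spec. When you add the digestion buffer, run it down over the film so that all the beads end up submerged, and mix by flicking, as they stick to tips too.

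If your facility has no preferred protocol, use 50 to 100 µL of 50 mM ammonium bicarbonate with 0.5 to 1 µg of trypsin per sample, overnight at 37 °C and about 1,000 rpm. If you reduce and alkylate, 5 mM DTT followed by 15 mM iodoacetamide in the dark, 30 minutes each, is typical. Afterwards the peptides are in the supernatant, so move that to a low-binding tube, rinse the beads with another 50 µL, and pool. Put the pool on the magnet once more to catch stray beads, then transfer, acidify and desalt. The biotinylated peptides mostly stay bound, which is fine, because the rest of each protein's peptides will give you your list.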